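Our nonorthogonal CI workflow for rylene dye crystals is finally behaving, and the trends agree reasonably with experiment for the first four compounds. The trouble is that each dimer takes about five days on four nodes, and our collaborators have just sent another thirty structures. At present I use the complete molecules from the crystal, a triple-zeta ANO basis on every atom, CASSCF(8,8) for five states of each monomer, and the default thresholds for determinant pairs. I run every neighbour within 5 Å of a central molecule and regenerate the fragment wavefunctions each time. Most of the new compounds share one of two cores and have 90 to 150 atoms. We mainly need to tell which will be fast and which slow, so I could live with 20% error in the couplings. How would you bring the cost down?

I'd start with smaller molecules and fewer pairs. Replace solubilising chains with methyls where they sit clear of neighbouring cores, keeping the cores at their crystal positions and retaining conjugated substituents. Where a chain touches a neighbouring core, keep it through the contacting atoms, at least to ethyl, in its crystal orientation. In perylenediimides slipped about 3 Å lengthwise and little sideways, cutting to methyl can change the coupling up to twofold while barely moving the energies. Run only symmetry-unique pairs, and use DFT transfer integrals to discard weak contacts. That usually leaves one to three dimers per crystal.

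Next, drop to a polarised double-zeta ANO basis with minimal functions on hydrogen, and try CASSCF(4,4), falling back to (6,6) if needed. The determinant pair count falls steeply with active space size. Loosen the threshold on coefficient products tenfold at a time, towards about 1e-4. Keep the cation and anion states, since charge transfer mixing often dominates the coupling.

Calculate fragment wavefunctions once per independent molecule and rotate them onto its symmetry partners. You can also fit one standard geometry for each core into every crystal and reuse its wavefunctions, except where the core is twisted or the retained chains differ.

Test each change on your cheapest finished dimer, then the combined recipe on all four compounds. Accept it if the important couplings stay within 20%, which means roughly 40% in rate. For new packings with chain contacts, check the trimmed coupling against the full substituent at your cheapest level, and lengthen the cap if needed. If it's still too slow, rank all thirty with a frontier orbital model and reserve NOCI for borderline cases. Keep your triple-zeta energies as the reference for each core, because errors in driving force can swap fast and slow.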